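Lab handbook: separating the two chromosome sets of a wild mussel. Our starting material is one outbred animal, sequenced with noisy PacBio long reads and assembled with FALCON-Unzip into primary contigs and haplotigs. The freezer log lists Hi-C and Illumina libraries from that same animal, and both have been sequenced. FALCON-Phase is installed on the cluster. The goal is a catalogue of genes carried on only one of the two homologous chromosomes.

Haplotigs are assembled where homologues differ, so their ends may hold sequence the primary lacks. Default placement keeps only the aligned span, and mincing can silently discard tens of megabases.

1. Run Merqury with the Illumina reads for a baseline. Missing k-mers at half the homozygous depth represent missing heterozygous sequence.
2. Remove duplicates with purge_dups, purge the haplotigs again, and rename them after their primaries. Record length and completeness, so later losses are traceable.
3. **Edit the script that converts alignments into placements, setting each placed haplotig's start to zero and its end to its full length.** Still locate it on the primary by alignment. This step saves the unaligned ends, which chaining cannot reach.
4. Rerun placement and mincing. Compare minced and input lengths, counting unplaced haplotigs separately. Skip the edit if the default loses little.
5. Phase with Hi-C and repeat Merqury on both phases together. The missing heterozygous peak should barely grow.
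6. Align unzip-style haplotigs to the phased primaries, because pseudohaplotypes make hemizygous regions look homozygous.
7. Confirm absences with depth and breakpoint-spanning reads. Support for the edit is limited, and retained ends may be misplaced.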